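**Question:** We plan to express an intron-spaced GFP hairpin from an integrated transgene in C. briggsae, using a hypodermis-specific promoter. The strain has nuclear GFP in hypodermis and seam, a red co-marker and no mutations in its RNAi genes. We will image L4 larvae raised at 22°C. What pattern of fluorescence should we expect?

**Best answer:** The usual objection is that C. briggsae responds poorly to feeding RNAi, but your RNA is made inside the animal, so gut uptake is irrelevant.

What matters more is that you produce the trigger in one place and read it out in two. Contact and a transport pathway make sharing possible, without ensuring that the second site responds. If you predict that the seam will go dark along with the hypodermis, you may overestimate its knockdown, and discard a working line on seeing a row of bright nuclei.

I suspect you'll get a dim hypodermis and a bright seam. That can happen in C. elegans with systemic RNAi intact, using a dpy-7 driver that appears to be dpy-7syn1. No mechanism is established, and results from other labs and tissues are mixed, so it may not carry over to your species.

Check your promoter first. If it is native dpy-7, try dpy-7syn1 instead, since the native C. elegans version is weakly active in dividing seam cells. Then set a separate exposure for each tissue on siblings without the hairpin. Don't lengthen it to find faint hypodermal signal, because a saturated seam could hide real dimming. Score each tissue in each animal as absent, reduced or unchanged.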